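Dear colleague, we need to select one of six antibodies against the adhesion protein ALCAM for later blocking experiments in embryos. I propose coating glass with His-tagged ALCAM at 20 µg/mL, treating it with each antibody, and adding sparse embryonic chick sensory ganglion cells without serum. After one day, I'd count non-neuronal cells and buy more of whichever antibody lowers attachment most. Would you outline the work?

First establish that attachment in your assay depends on ALCAM. In such chick cultures, non-neuronal attachment scarcely changes between coatings of 1 and 50 µg/mL, whereas it follows the density of ALCAM tethered on a nonstick surface. A good blocker could therefore look useless on ordinary glass.

Because the outcome varies from lab to lab, start with bare glass, any underlayer alone, laminin, and ALCAM doses extending well below 1 µg/mL. If ALCAM clearly beats its blank and follows dose, screen at a concentration on the rising part of the curve.

If the blanks do equally well and the curve is flat, confirm binding and change surfaces. Use 5 nm gold dots spaced 29 nm apart, with polyethylene glycol blocking the glass between them. Attach a thiol-nitrilotriacetic acid linker, load it with nickel, and add ALCAM at 1 µg/mL in phosphate-buffered saline overnight at 4°C. Wash five times for 15 minutes each.

Once blocked-only and linker-only controls stay empty, test the antibodies there. Buy the one that reduces attachment most relative to a matched control antibody.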